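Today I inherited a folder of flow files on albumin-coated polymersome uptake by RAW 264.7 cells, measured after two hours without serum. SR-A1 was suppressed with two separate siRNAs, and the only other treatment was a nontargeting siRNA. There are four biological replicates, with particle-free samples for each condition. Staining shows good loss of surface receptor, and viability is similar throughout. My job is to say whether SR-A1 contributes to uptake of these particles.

Most people would start by comparing uptake in the depleted cells with uptake in the nontargeting control, and I see no reason to do otherwise. I would hesitate if the receptor had been blocked with saturating fucoidan. That reagent can push up bare polymersome uptake in serum-free RAW 264.7 cells and so obscure inhibition, which makes its effect on bare particles a necessary reference. These cells were treated only with siRNA, so there is no fucoidan effect to account for.

I will subtract each condition's particle-free background, then divide each knockdown median by the nontargeting median from the same replicate. I will compare log fluorescence with the replicates paired and show the two siRNAs separately, with confidence intervals.

If both lower uptake, I will conclude that SR-A1 contributes. If they disagree despite similar depletion, I will suspect an off-target effect. Any remaining uptake could reflect leftover receptor or other routes. The staining and viability checks are already done, so I can analyze the folder as it stands.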